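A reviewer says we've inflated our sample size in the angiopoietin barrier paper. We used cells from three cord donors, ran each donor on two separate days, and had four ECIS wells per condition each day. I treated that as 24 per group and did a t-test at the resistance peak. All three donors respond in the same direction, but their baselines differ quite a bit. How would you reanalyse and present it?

The reviewer is right: your biological sample size is three. Wells are technical replicates, and the two days are repeats within each donor.

Normalise each well to its pretreatment baseline, average the four wells, and calculate the angiopoietin-to-vehicle ratio for each day. Average the two log ratios for each donor, then test those three values against zero. This is equivalent to a paired t-test with two degrees of freedom and handles the differing baselines. A mixed model is an alternative, but three donors give poor variance estimates.

Replace the observed peak with mean resistance or area under the curve over one justified window, since picking the maximum can exaggerate the effect. State that this was chosen during reanalysis.

Show time courses for each donor, plus paired donor means with the daily values as smaller symbols. Report baseline resistances in ohms and the back-transformed effect with its 95% confidence interval. The legend could read, “n = 3 donors, each tested on two days with four wells per condition.”

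Significance may disappear, so emphasise the size and consistency of the response. Avoid switching to a Wilcoxon test, which cannot give a two-sided p below 0.25 with three pairs. Acknowledge the error plainly, and if the claim is central, add a predetermined number of new donors.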